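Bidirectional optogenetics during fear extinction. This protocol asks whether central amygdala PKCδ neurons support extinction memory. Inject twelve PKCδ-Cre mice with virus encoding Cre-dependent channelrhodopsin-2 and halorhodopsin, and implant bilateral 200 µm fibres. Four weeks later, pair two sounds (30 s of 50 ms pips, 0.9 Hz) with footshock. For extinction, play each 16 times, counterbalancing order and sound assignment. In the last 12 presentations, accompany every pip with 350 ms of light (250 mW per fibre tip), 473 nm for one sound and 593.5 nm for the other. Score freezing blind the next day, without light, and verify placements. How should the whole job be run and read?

Let's start with what reaches the tissue. A 200 µm core has an area of about 0.031 mm², so 250 mW gives us roughly 8,000 mW/mm² at the tip, while these opsins need only around 1 to 10 mW/mm² at the cell. Does pulsing rescue us? At 350 ms and 0.9 Hz, the light is on about a third of the time, averaging nearly 80 mW per side for 30 seconds. A sustained 10 mW can warm nearby brain by roughly a degree, enough to alter firing. We should therefore expect local warming of very roughly ten degrees or more, repeated over 24 trials, with injury likely.

Can the within-animal comparison cancel that? Both sounds depend on the same amygdala, so damage affects both memories. Blue light is also absorbed more strongly, so even reversible heating differs between the sounds and could mimic an opsin effect. Testing without light won't undo disturbed learning, and correct placement doesn't establish healthy tissue.

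We also lack a neutral reference. With one sound paired with excitation and the other with inhibition, a difference can't tell us which manipulation worked, or whether the light itself acted as a cue.

So we shouldn't run this as written, because freezing could not be attributed to PKCδ neurons. We first check whether 250 mW is a transcription error, then set roughly 5 to 10 mW, measured at each tip. We confirm by recording that blue excites and yellow inhibits without substantial rebound, add fluorophore-only PKCδ-Cre mice given identical light, and include an opsin-expressing group without light. We keep the counterbalancing, use the first four presentations to check equal starting fear, and examine histology for damage as well as expression and placement. Lower next-day freezing to the excitation-paired sound and higher freezing to the inhibition-paired sound, each against controls, would then support a role in extinction memory.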